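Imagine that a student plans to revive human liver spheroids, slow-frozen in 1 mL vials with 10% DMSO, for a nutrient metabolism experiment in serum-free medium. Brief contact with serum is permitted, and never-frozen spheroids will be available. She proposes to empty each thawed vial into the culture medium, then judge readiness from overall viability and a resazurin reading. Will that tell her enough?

**Question 1. What could her checks miss?**

They could miss a damaged outer layer. In human cartilage microtissues, direct transfer into serum-free medium kills surface cells and lowers metabolism while overall viability stays fairly high. Those tissues then fuse with lasting glycosaminoglycan-poor seams. The deaths are perhaps due to a sharp fall in external protein, or perhaps to retained DMSO. Liver spheroids could well suffer similar surface injury, so she should look for it. Resazurin alone cannot settle the matter, because fewer living cells and less active cells both reduce the signal.

**Question 2. How should she handle the vials?**

She should borrow the sequence that gives nearly 100% viability in cartilage, as it costs only minutes and may protect her cells too.

1. Thaw at 37 °C, with all solutions at that temperature.
2. Wash each vial's contents in 10 mL of DMSO-free medium containing 90% fetal bovine serum.
3. Soak for five minutes in 50% serum.
4. Soak for five minutes in 10% serum.
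5. Wash into her serum-free medium.

Should she later need animal-free handling, she could try human serum albumin at 2.25, 1.25 and 0.25 mg/mL for the three serum steps. That supplies only about a tenth as much albumin, so it would have to earn its place beside the serum washes.

**Question 3. How should she decide which procedure to keep?**

She should compare washed, directly transferred and never-frozen spheroids by confocal live/dead imaging, using ethanol-killed spheroids to confirm the dead stain. She should score the rim separately from the interior and read resazurin alongside the images. Even washed cartilage often has reduced early metabolism, so a low reading need not mean that washing failed. Unless direct transfer matches her never-frozen controls, she should use the stepwise washes for the experiment.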